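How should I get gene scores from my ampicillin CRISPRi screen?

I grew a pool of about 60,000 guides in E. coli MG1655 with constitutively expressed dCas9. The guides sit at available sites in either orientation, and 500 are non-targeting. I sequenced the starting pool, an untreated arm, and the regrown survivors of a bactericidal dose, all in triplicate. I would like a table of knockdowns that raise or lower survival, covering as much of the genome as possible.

The strand a guide pairs with largely sets its strength. Coding-strand guides repress hard, while template-strand guides repress only slightly. Most genes tolerate that slight drop, but ribosomal genes are sensitive enough to respond. With constitutive dCas9, their strong guides are lost before you add the drug, so the weak ones are your only usable alleles. The usual filter that keeps only coding-strand guides would erase those genes from your table.

1. Annotate every guide's strand and keep the classes apart in all averages. Use your non-targeting guides as the null. Adding template-strand guides would contaminate it with real effects.
2. Using frequencies, compute log2(untreated/initial) for baseline fitness and log2(ampicillin/untreated) for the drug response.
3. Find the untreated count below which your triplicates stop agreeing. Score a gene from its coding-strand guides if at least two clear that cutoff.
4. For essential genes whose strong guides are gone, score the template-strand guides and mark the rows as partial knockdowns. A flat row may only mean too little repression.
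5. Calculate Z = (mean response of the gene's guides − null mean)/null standard deviation. Run Mann-Whitney tests against the null guides and adjust for multiple testing.
6. Plot template-strand responses by functional class, or thousands of inactive guides will bury the signal.

Expect the translation genes to move upward as a group, probably because slower metabolism or persistence protects cells. Cell wall and replication knockdowns often go the other way. The direct evidence is from antibiotics in a different species, so measure the shift in yours.

A modest baseline cost supports real knockdown. However, slow growers can also look enriched just because the untreated arm doubled more often. Confirm survival by absolute colony counts, using inducible knockdowns tuned to about 50–90% of control fitness without drug, ideally in genes that come last in their operons.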